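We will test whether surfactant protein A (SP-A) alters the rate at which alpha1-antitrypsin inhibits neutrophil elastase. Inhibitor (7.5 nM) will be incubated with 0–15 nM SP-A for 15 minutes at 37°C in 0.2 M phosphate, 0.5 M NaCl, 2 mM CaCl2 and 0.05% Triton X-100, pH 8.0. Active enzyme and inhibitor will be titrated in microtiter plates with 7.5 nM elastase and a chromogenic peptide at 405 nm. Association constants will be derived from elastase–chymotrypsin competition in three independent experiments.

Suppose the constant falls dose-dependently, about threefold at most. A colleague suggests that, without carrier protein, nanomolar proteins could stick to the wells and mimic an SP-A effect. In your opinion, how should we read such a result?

I would read it as a real, modest slowing of elastase inhibition by SP-A under these conditions. Adsorption to the wells is an unlikely explanation.

The suggestion is reasonable in principle, because nanomolar proteins in plain buffer can be lost to plastic. This buffer, however, contains 0.05% Triton X-100, roughly 0.8 mM and above its critical micelle concentration. The detergent occupies hydrophobic surfaces and does much of the job of a carrier protein, while 0.5 M NaCl weakens electrostatic sticking of the cationic elastase. Both are present at every SP-A concentration.

To mimic the result, any remaining loss would have to be large and track the SP-A dose. The obvious route is for SP-A to act as a carrier itself, but at no more than 15 nM it adds little protection beyond that of the detergent. Active enzyme and inhibitor are also titrated in the plates, so losses large enough to distort a constant threefold would be conspicuous. Finally, the competition assay measures how inhibitor partitions between two enzymes, and losing some inhibitor reduces the supply to both without changing their relative rate constants.

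Report the constants against SP-A concentration, with the variation across the three experiments. The supported conclusion is that SP-A dose-dependently lowers the association constant of alpha1-antitrypsin with elastase, measured against chymotrypsin as the reference, by up to about threefold.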